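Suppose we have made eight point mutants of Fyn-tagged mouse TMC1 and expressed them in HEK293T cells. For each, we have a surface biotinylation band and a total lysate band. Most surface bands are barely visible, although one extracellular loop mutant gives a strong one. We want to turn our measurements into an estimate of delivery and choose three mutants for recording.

A biotinylation signal is a product, B = S × e, of surface abundance and labeling efficiency. Two bands therefore compare S only when e is equal and appreciable. Mouse TMC1 labels weakly even at the surface, probably because its extracellular lysines are inaccessible, although that is untested. The loop mutation might raise e alone.

Holding e steady requires exposed lysines in the exact construct's model, mutations that spare them, and a surface-localized parent that labels well above an ER-retained control. Failing these conditions, we need a quantity without e.

Position supplies one. Fuse mCherry to each C-terminus, coexpress EGFP-CAAX, and take confocal sections, choosing cells blind and fixing settings and threshold rules. Green defines the membrane, so the share occupied by channel is:

M = green intensity where both colors exceed threshold / all above-threshold green intensity.

Expect roughly 0.5 for the Fyn-tagged parent and almost zero without Fyn. Average per-cell values across independent transfections. Since overlap cannot prove insertion and fine ranking is unvalidated, confirm clear leaders in isolated plasma membranes, normalized to Na/K-ATPase, alongside the retained control and an ER marker.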